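A tool aimed at one function often hits another that uses the same equipment, and the first gets all the credit. My reading offers two examples. Silencing Sec22b in dendritic cells blocks delivery from the endoplasmic reticulum, but can also remove endosomes that help present antigen, possibly by misrouting. The delivery route may thus be overvalued.

In phospholipase D1, swapping a particular serine for alanine should merely prevent its phosphorylation. Reportedly it silences the resting enzyme too, and the reason is unknown. A lost response to stimulation then says little about the phosphate.

Now for my own job.

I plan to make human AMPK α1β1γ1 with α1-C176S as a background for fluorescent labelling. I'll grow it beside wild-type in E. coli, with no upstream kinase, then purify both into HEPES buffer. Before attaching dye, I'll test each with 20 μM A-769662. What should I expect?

My serine is the tool, and the thiol its target. The counterpart of those endosomes, or that resting activity, is self-phosphorylation during expression. I expect a weaker drug response, which I could misread as a structural need for cysteine.

Unlike the alanine mutant, though, this enzyme still works. It lacks the roughly 60% β1-Ser108 phosphorylation that steadies wild-type's drug pocket, so I'm getting Ser108-unphosphorylated AMPK without a phosphatase. I'll blot both for pSer108 and total β1, and test A-769662 plus AMP, expecting synergy. Before comparing drug responses, I'll treat both with CaMKK2 and MgATP until Thr172 and Ser108 plateau, and confirm that their occupancies match.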